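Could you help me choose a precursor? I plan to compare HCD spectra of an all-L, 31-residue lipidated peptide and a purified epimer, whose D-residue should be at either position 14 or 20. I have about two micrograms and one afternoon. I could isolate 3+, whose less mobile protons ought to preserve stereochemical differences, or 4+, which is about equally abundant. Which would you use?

Your case for the lower charge is an argument about how contrast ought to arise. Such arguments are useful for proposing conditions, but they can be sensible and still select a condition with no useful contrast. If the data otherwise look healthy, the failure is easily mistaken for a finding about the sample.

Proton mobility misleads in just this way for your peptide. The 3+ ion gives plenty of fragments but doesn't show the site, so you could finish the afternoon doubting both positions, with nothing left to test. I can't offer you a better theory, as the mechanism is unknown.

Use 4+, whose doubly charged y ions do carry the information. Begin at 20% normalised collision energy, and stay within 15–30%, because the differences fade by about 40%. Take some twenty spectra of each peptide under identical conditions, express every fragment as a share of the total matched intensity, and subtract the reference values.

The marker is the strongest significant rise, at a cleavage about one or two bonds past the D-residue towards the C-terminus. Position 14 should therefore raise y17 or y16, and position 20 should raise y11 or y10. The offset varies, but your candidates are far enough apart to distinguish, and both fall in the central region to which this marker is limited.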